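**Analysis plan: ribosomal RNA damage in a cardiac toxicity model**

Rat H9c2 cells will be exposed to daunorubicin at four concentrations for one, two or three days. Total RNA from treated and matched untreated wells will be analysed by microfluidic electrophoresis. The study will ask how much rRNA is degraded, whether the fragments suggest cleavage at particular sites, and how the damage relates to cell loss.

**Culture eligibility.** Every culture supplying RNA will undergo Mycoplasma PCR with positive and negative controls, whatever its trace looks like. Infection is known to convert a diffuse fragment pattern into a few discrete bands in doxorubicin-treated A2780 cells. Whether H9c2 cells behave likewise is unknown, but an inexpensive test guards against attributing a contaminant's effect to daunorubicin.

**Run quality.** Smearing confined to treated samples will be retained, since excluding it could discard the drug response. Smearing in the ladder or in co-processed intact RNA will require correction and a repeat.

**Measurements.** At doses yielding over 5 ng/µL of RNA, total abnormal area, including diffuse signal, will be divided by the summed 28S and 18S areas and normalized to matched controls. Cell counts and drug-free regrowth will measure death separately, because cells can die without a clear rise in this ratio.

**Decision rule.** In PCR-negative cultures, sharp bands that depend on treatment will be investigated as specific cleavage. Experiments on positive cultures will be repeated in never-infected stock, and the repeat will replace them in the analysis.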